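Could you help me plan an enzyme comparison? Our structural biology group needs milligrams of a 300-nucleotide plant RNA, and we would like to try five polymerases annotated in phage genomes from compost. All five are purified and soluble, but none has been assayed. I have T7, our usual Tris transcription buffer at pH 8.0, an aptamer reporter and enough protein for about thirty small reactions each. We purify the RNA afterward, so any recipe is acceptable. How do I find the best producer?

Put pH 6.5 on your very first plate. Some phage polymerases peak steeply there, and your usual buffer could make one look about two to six times less productive than it can be. Going down only to 7.0 may reveal little of that difference. The evidence comes from very few enzymes, so let your own measurements decide.

Prepare templates by aligning motifs upstream of several genes in each genome and using their consensus as the promoter. Simply copying a fixed stretch before the capsid gene can cut the promoter short.

Run all five and T7 at pH 6.5 and 7.5 at 37 °C, with blanks. Add 6.0 and 8.0 if you can spare the protein. Cooler reactions deserve priority only if a phage's origin points that way.

Tris holds pH poorly below 7, so use 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0. Check the pH at reaction temperature after adding NTPs and magnesium. Try both buffers at one shared pH to see whether the buffer itself matters.

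Before abandoning a weak but active enzyme, take it from pH 6 to 9 in half-unit steps, going further if it does best at either end. Adjust promoter, temperature and magnesium afterward.

Dilute every finished reaction into the same neutral dye buffer, because the aptamer responds to pH too. Score each candidate as its highest blank-subtracted signal divided by T7's highest.

Finally, have the leaders transcribe your plant RNA. Measure the purified mass, run a denaturing gel, and multiply mass by the full-length fraction. Choose on that number, since fluorescence can misjudge both amount and integrity. If double-stranded RNA would disturb your work, measure it too, with T7 at the same pH as a control.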